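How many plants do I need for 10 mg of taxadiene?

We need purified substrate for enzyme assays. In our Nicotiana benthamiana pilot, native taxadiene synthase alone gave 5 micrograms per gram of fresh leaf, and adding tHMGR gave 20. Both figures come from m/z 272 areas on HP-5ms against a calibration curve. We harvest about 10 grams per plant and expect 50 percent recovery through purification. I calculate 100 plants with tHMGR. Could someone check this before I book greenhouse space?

Best answer: Your arithmetic is right, but don't book on the basis of 20 micrograms per gram yet. In N. benthamiana, HMG-CoA reductase, above all the truncated form you used, drives up a host compound that runs only about 0.1 minute ahead of taxadiene on HP-5ms. Both give m/z 272, 257, 122 and 107, so your calibration would convert both into "taxadiene." Your entire fourfold gain could be that compound.

Establish the yield this way.

1. Repeat the pilot with empty vector, synthase only, tHMGR only and both enzymes. The tHMGR-only plants matter most, since any peak they give cannot be the synthase's product. Empty vector alone would miss it.
2. Record full spectra over m/z 30–300.
3. Plot 218, 203, 175 and 147 against 272 and 122. The first four mark the host compound. Check spectra from the front to the back of the peak against your standard and the tHMGR-only sample.
4. If you find both compounds, combine some synthase-only and tHMGR-only extract and adjust the oven ramp or column until you see two resolved peaks. Recalibrate and quantify just taxadiene.
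5. If they remain fused, treat the yield with tHMGR as unknown. Subtracting the control is unsafe, because the synthase might change how much host compound accumulates.
6. Budget for a gain only when the separated peak is larger, has taxadiene's full spectrum and requires the synthase.

Then use plants = target mass ÷ (verified yield × leaf mass per plant × recovery). At your synthase-only yield, that is 10,000 ÷ (5 × 10 × 0.5), or 400 plants. Growing 100 could leave you with only 2.5 mg.

If space is tight, pilot DXS with geranylgeranyl diphosphate synthase. They supply the plastid pathway your synthase mainly uses and can raise real yield up to roughly tenfold, though you should measure that in your own plants.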